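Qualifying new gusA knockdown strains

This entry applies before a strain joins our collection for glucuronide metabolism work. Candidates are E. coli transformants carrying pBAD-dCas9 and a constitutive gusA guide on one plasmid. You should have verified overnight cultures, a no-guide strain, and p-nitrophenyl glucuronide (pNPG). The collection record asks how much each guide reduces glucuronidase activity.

1. **Omit arabinose.** At 0.2% it depresses GusA regardless of the guide, and a matched control cannot recover the lost resolution. Basal dCas9 can give about 100-fold knockdown, even when barely visible on a blot.
2. Subculture 1:50 in selective LB with 1 mM pNPG for three hours at 37°C. Add no glucose, which also represses gusA. Include a no-guide tube lacking pNPG to establish the baseline.
3. Wash to remove yellow product, measure OD600, and treat with SDS and chloroform so that uptake cannot limit the signal.
4. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG (20 mM HEPES, 150 mM NaCl, pH 7.5). Follow A405 each minute at 37°C to obtain a linear rate.
5. Correct for cell amount using units = 1000 × rate / (0.02 × OD600). Record induced control units divided by candidate units.
6. Confirm roughly 100-fold control induction, with good guides near baseline, because leak depends on the construct. If all guides are weak, raise arabinose from very low levels. No dose is established as harmless, so recheck the control at each.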